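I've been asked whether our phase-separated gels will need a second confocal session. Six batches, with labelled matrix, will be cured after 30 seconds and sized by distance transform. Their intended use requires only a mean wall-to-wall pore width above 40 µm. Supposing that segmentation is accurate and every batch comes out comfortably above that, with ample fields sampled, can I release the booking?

My analysis accepts anything bright as a boundary, and false boundaries inside a space make it measure small. By 30 seconds, matrix droplets could well be trapped in the pores, and the transform would stop at them. If I were ranking batches, that might invent a difference.

But I'm only testing a minimum. An extra obstacle can shorten the distance to the nearest matrix, and can never lengthen it. Counting droplets as pore space could therefore only lift a passing batch further above 40 µm.

I'll run the ordinary analysis and, if all six clear the limit as supposed, record them as meeting the requirement and give up the second session.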